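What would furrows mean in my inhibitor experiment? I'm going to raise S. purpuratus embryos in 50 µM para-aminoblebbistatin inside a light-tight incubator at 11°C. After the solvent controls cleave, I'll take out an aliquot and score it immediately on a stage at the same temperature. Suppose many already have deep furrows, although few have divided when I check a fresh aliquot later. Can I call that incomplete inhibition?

A furrow reflects the conditions an embryo experienced before you scored it. Those can include lighting, because 5–7 minutes of intense white fiber-optic illumination sets arrested embryos constricting, and they can divide while still in the drug.

Your furrows, however, would have formed in cold darkness at 50 µM. That concentration allows substantial furrowing even in protected cultures, although most embryos fail to divide. There is no earlier lamp exposure to account for. So yes, report incomplete inhibition, and use 100 µM if you need to prevent division.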